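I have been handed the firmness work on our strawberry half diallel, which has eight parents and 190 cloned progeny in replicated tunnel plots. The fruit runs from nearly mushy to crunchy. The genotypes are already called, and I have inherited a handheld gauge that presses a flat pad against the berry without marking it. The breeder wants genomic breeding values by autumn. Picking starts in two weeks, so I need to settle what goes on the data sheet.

I should have trained assessors give every berry two nine-point scores, rubbing for skin strength and squeezing for flesh firmness, and make those my primary traits. They can capture much more genetic signal than gentle compression, possibly because the pad feels skin, flesh, size and turgor together. I will still use the gauge, before anyone handles the fruit. The evidence is narrow, so I will compare heritability and prediction of held-out progeny here. Unless the gauge matches the scores on both counts, the scores stay, however well the methods correlate.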